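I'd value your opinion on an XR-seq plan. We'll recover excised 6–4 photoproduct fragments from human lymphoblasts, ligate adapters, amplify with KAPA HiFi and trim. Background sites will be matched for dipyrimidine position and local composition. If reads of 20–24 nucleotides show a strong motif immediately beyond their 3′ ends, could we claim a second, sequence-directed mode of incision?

The obvious objection is UV's own sequence preference, but your matched background covers that.

I'm more concerned that a catalyst stands between the original molecules and your observation, because its side products can pose as a second natural population. When transfer RNA is digested for analysis, certain modified uridines turn up partly as a heavier species, probably created by the digestion.

Your second population could arise during PCR. KAPA HiFi can amplify fragments missing the 3′ adapter, probably by priming on adapter-like stretches of insert. Trimming those gives exactly your picture: short reads, ending too near the lesion, followed by a motif.

So first score each read length for downstream matches to your adapter's first three bases. If they exceed chance, discard matching reads, long ones included, and matching background sites. Pursue the claim only if a motif survives, and remain wary if it matches the adapter's first two bases.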